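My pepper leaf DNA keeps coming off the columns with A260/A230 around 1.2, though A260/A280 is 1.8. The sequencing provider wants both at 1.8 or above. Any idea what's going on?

The likeliest cause is guanidine salt carried over from the binding or first wash buffer, which absorbs near 230 nm and barely affects A260/A280. Add an extra ethanol-based wash, let it stand for two minutes, then spin dry in a fresh collection tube.

Leaf polysaccharides are next, especially if the eluate is viscous or extra washing doesn't help. Use about 50 mg of young leaf, with a sorbitol prewash if needed. If you use Norgen's CTAB-based kit, lysing for ten minutes at about 25°C may release fewer contaminants. This varies by species, so compare it with 65°C on a split sample.

Check the concentration too, because below about 20 ng/µL the ratio is unreliable, and blank with your elution buffer.

You can rescue existing preps with SPRI beads or ethanol precipitation and two 70% ethanol washes. Try one first, and ask the provider, since many accept lower ratios for short-read sequencing.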